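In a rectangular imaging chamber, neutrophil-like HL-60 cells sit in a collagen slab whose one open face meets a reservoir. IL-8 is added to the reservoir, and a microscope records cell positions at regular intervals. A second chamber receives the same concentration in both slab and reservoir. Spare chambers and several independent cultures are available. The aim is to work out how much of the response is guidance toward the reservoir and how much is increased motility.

Cell tracks reflect the attractant that cells encounter, which need not match what was added. If collagen adsorbs IL-8, an equally dosed slab holds less free attractant than its reservoir, creating a weak gradient in the test direction.

1. Define the measurements. Let x increase toward the reservoir. Directed velocity is v = mean[x(t+Δt) − x(t)]/Δt, and speed is s = mean(step length)/Δt. Use one frame interval and one window chosen from pilot recordings, with embedded beads to reveal position jitter.

2. Write out the contributions. With background movement b and chemotaxis C, the reservoir-only chamber gives v(test) = b + C. The equally dosed chamber gives v(equal) = b + d, where d is the response to any residual gradient.

3. Subtract them. The result is C − d, so the fraction lost is d/C. The weaker the true response, the larger the loss, and a zero difference cannot exclude guidance.

4. Remove d by design. A chamber without IL-8 gives v(blank) = b, which should be near zero. Hence C = v(test) − v(blank). This is the most important change. Compute it per culture, with a confidence interval across cultures.

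5. Test the sign. Put IL-8 in the slab alone. Velocity should turn negative, although its magnitude may differ because the exposure history differs.

6. Allow for sluggish blanks, which cannot expose artifacts that require movement. Randomly rotate stimulated tracks about their origins, away from boundaries, and recompute v many times. The observed test velocity should exceed that distribution.

7. Recover the motility effect. Chemokinesis is s(equal) − s(blank), which is the proper job of the second chamber.

Evidence for the drift is slim and comes from droplets, and consumption or edge effects could also contribute. Report your own v(equal) instead of assuming a correction. If it shows no drift, or free IL-8 is verified to be uniform, ordinary subtraction is reasonable.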